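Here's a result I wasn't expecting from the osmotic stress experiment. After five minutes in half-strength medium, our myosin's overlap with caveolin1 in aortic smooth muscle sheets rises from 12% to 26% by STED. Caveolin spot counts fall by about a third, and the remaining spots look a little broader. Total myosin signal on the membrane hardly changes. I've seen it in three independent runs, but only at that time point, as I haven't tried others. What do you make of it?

My best bet is that caveolae are flattening under tension, and that myosin already at the membrane becomes concentrated at the caveolin structures that remain. Fewer, broader spots fit the known response to swelling, and three runs make the rise worth pursuing. Steady total myosin suggests redistribution, although it doesn't yet show that myosin is what moves.

I'd consider four explanations:

- Myosin may gather at flattening or stressed caveolae. The absolute number of double-positive spots per unit area, or the myosin intensity in them, should then rise.
- Caveolae that already carry myosin may survive preferentially. Double-positive density would stay flat while myosin-negative spots disappear. If your percentage is the share of caveolin spots with myosin, losing a third only takes 12% to 18%. If it is the share of myosin on caveolin, loss alone cannot raise it.
- Broader spots may create more chance overlap or sweep over nearby myosin. Slight broadening is unlikely to double the overlap when counts are falling, but it could contribute.
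- Myosin may be on neighboring clathrin-coated structures, which recruit some myosins and can stall under tension. Caveolae often adjoin them, so myosin on a clathrin rim can look caveolar and beat a shifted control.

You can separate the first three with your existing images. Count double-positive spots per square micron, then rescore using a fixed center-to-center distance of about 80 nm, subtracting the value obtained after shifting one channel by a few hundred nanometers. If the excess survives, broadening isn't the explanation.

Next I'd sample at 0, 2, 5 and 15 minutes, plus 10 minutes after return to normal medium, with an isotonic medium change as a control. Add a half-strength condition with osmolarity restored by mannitol to separate swelling from ion dilution. Keep unroofing brief and identical, and confirm the result in intact fixed cells, since swelling can change what stays on a sheet. Label clathrin as a third color, score caveolin spots individually, and check that the rise persists away from clathrin. Try several cutoffs around 100 to 150 nm from its edge, since none is validated.

Stain for cavin1 in parallel, because it can leave caveolae under tension. Myosin at cavin-poor spots would point to disassembling structures, while myosin at cavin-rich spots could mean protected or reforming caveolae. Flat caveolae can retain cavin1, though, so establishing shape needs electron microscopy. If the association holds, knock down the myosin and see whether caveolar loss or recovery changes.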